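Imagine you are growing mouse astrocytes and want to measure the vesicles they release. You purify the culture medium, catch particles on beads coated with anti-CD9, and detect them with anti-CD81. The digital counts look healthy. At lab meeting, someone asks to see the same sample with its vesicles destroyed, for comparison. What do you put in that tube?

You might reach for Tween-20, but that can double or nearly triple such counts, probably because one vesicle becomes several fragments displaying both proteins. You need to separate the markers. So leave out detergent and sonicate a matched aliquot, kept cold, for around 20 minutes. At equal input, divide its blank-subtracted signal by the untreated sample's blank-subtracted signal, and look for almost zero. This advice rests on sparse plasma data, so for astrocytes, test 0, 5, 10, 20 and 30 minutes and use the shortest that settles near the blank.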